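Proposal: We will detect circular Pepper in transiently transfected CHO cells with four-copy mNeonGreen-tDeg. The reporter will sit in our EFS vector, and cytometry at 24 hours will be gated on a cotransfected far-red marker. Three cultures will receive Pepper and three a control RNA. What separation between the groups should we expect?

Review: Poor transfection is the obvious objection, but your marker gate largely deals with it. I am more concerned that the probe's production has not been matched to the process that controls it. Once supply exceeds such a process, the leftover molecules give signal indiscriminately. Fluorescent Cas9 used for RNA imaging can lose its visible labelling this way, probably because there is more protein than guide RNA to load it.

Here the limiting process would be destruction of unbound reporter. Your control cultures could glow, making plentiful Pepper appear scarce.

Please don't promise a large separation yet. The reporter has a working range of expression, and in transient HEK293T transfections even EFS exceeds it, seemingly by overloading degradation. Controls there are bright and activation is about twofold, compared with tenfold under UbC and sixfold under the weaker miniCMV. I suspect the same trouble in CHO, but the range may shift. Add a pilot of all three promoters, with and without Pepper, at 24 hours. Adopt whichever gives the largest ratio while keeping controls nearly dark and positives readily detectable.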